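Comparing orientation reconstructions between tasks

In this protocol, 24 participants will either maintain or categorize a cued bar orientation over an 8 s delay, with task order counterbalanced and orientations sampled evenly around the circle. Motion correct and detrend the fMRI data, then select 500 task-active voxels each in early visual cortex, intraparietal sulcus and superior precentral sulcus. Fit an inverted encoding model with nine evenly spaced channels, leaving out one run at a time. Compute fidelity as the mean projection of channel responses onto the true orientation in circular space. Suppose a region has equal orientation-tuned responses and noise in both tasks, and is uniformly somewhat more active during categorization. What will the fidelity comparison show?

Fidelity will be essentially the same in the two tasks, with any observed difference reflecting sampling noise.

Fidelity measures how strongly the reconstructed channel profile points toward the orientation shown on each trial. Each channel is treated as a vector at its preferred angle, with the 180 degrees of orientation mapped onto a full circle, and the responses are projected onto the true orientation. Channels near that orientation contribute positively, while those farthest from it contribute negatively.

Could the extra activity during categorization inflate this score? To do so, it would have to push the reconstruction toward the correct orientation across trials. A uniform increase adds the same amount whichever bar is being remembered. If it lifts all nine channels equally, it contributes nothing, because the projections of evenly spaced channels sum to zero.

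The fitted weights may instead turn the increase into an uneven bump across channels. For a given model, however, that bump stays in the same place while the true orientation varies. It raises fidelity for some orientations and lowers it for others, and these effects cancel because orientations are sampled evenly. If the tasks occupy separate runs, detrending may also remove some of the offset before the model is fitted.

Greater activity would matter if it multiplied the tuned responses or came with different noise, but both are equal here. Selecting voxels for task activity does not change this, since the same voxels serve both tasks and carry equal orientation signals in each.

The region will therefore show a higher mean BOLD response during categorization, alongside comparable orientation fidelity. Average fidelity across orientations for each participant and task, then compare the 24 pairs of values as planned.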